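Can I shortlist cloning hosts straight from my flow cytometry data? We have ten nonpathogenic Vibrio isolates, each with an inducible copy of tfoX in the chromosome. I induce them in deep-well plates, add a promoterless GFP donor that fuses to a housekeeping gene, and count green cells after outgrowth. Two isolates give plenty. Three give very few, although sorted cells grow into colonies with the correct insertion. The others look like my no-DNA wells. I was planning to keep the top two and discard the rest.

That shortlist could discard good hosts whose only problem is too little QstR. Uptake and integration genes such as comEA, comEC and comM need this regulator as well as TfoX. Its dependence on quorum sensing varies even between close relatives, so inducing tfoX alone can underrate an isolate by two orders of magnitude. A chromosomal construct and a cytometer do not change that biology.

The most useful next experiment is to express both regulators, ahead of any nuclease knockouts. Clone tfoX followed by qstR under one inducible promoter. Genes from another Vibrio can serve, but qstR by itself will do little. Introduce this plasmid, a tfoX-only version and the empty backbone separately into your unmodified parents, including a top performer. Give replicate wells equal donor amounts, say 300 ng, with isolate-specific 3 kb arms.

Keep outgrowth equal, divide green live cells by all live cells, and compare log frequencies. Report zero events as below 1/N, where N is the number of live cells examined. Background in the no-DNA wells can make the practical limit higher, so keep confirming sorted cells.

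Watch your three marginal isolates most closely, because a jump there implicates QstR. The leaders will probably barely move, and those at background may never respond.

For any that stay weak, read a LuxR-responsive fluorescent reporter at high density in cells without the GFP fusion. Dim cells may be locked in their low-density state despite intact regulator genes. Removing luxO can help those, but is unlikely to help bright ones, and its broad effects mean retesting growth and production.

Next, measure induced and uninduced competence transcripts in the holdouts. Drop hosts that broadly fail to respond. Where transcription looks normal, investigate donor loss to the nuclease Dns.

These fixes have limited supporting evidence and no direct comparison with dns deletion, so let your own wells decide. If you plan multiplex editing, also measure co-transformation of an unselected edit.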